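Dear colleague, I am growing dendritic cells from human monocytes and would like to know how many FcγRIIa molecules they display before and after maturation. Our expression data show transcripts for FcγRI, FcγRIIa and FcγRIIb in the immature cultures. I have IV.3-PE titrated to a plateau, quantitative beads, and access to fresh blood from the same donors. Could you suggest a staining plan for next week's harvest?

Your cultures probably display FcγRIIb too, and a plateau dose of IV.3 will pick up some of it. A change in FcγRIIb during maturation could then be mistaken for a change in FcγRIIa. Lowering the dose would sacrifice saturation, so I would make an FcγRIIb pre-block part of every measurement.

Put the washed cells on ice with azide and add a validated Fc block. Human TruStain FcX is suitable, but it will not solve this problem alone. Next give them 10 µg/mL of unlabeled aglycosylated 2B6 (N297Q) for about 15 minutes. Add IV.3-PE and gating antibodies directly on top, leave for about 20 minutes, and wash cold.

Stain beads with the same IV.3 concentration, convert through a log-log fit, and subtract the converted fluorescence-minus-one value to obtain antibody-binding sites per cell.

The evidence across labs is mixed, so use your donors' blood as a test. The pre-block should almost erase the B-cell signal and preserve the monocyte signal. Comparing your dendritic cells with and without it will show how much it matters for them.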